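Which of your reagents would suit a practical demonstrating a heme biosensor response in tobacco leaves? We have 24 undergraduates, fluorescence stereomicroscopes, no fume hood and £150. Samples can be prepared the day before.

Use 5-aminolevulinic acid (ALA), which leaves convert into heme. Hemin itself can give no response in leaf discs, probably because uptake is poor. I can't supply ALA or check stock, but 100 mg of the hydrochloride should fit your budget, and it needs no fume hood. You'll also need NaOH, Tris, needleless syringes and dishes.

I'm assuming you have an HS1-type sensor, in which heme quenches green fluorescence while red stays steady. Choose a cytosolic version, as nuclei respond little. The leaves must already express it, so use a stable line or agroinfiltrate three days before treatment, under your usual GM containment.

1. Rehearse a week ahead to check that the change shows on your microscopes. Results with hemin are mixed, so try 100 µM alongside if you have some. Use bandpass green and red filters, because chlorophyll swamps longpass ones.

2. The day before, dissolve 16.8 mg ALA hydrochloride in 10 ml of 20 mM Tris, pH 7.4, to make a 10 mM stock. Wear gloves and eye protection, and wrap the tube in foil.

3. Dilute to 0, 0.5 and 2 mM in the same buffer. Check the final pH and readjust with NaOH, since the stock is acidic.

4. Cut about 60 discs from evenly expressing areas of similarly aged leaves, enough for twelve pairs to have one per dose, plus spares. Include discs without sensor at each dose to show background.

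5. Infiltrate the discs by pulling a gentle vacuum in a capped syringe, then float them on their solutions for about 24 hours. Keep them dark until imaging, because ALA makes them photosensitive.

6. Have students rinse the discs, photograph both channels at fixed exposures and calculate background-subtracted green/red ratios in Fiji. The ratio should fall with ALA, but pool the class results because the change may be hard to see by eye.

If the rehearsal gives a weak response, try adding 1 to 10 µM hemin (10 mM stock: 6.5 mg in 1 ml of 0.1 M NaOH) to a fresh, cleared buffer extract of expressing leaves, which removes the uptake barrier. If you have a heme-binding-deficient sensor, include it to distinguish binding from light absorption by hemin. Save the rehearsal images so everyone has something to analyse.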